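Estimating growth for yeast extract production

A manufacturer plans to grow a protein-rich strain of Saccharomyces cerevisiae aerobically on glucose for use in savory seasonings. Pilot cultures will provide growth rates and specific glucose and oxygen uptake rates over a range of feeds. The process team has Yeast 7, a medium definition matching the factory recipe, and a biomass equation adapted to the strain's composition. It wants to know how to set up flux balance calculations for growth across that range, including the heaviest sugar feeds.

Entering the measured uptakes and maximizing growth may not be enough, because uptake limits leave unrealistic internal routes open. With a standardized medium and the iFF708 biomass objective, Yeast 6, Yeast 7 and iAZ900 overpredict aerobic growth at high glucose-to-oxygen ratios through a high-flux loop involving mitochondrial aspartate transport. In that setup, the transport reaction should be blocked at every ratio. The effect is not established for a custom medium and biomass equation, so here the central task is a paired calculation.

1. Load the factory medium and strain biomass objective. Leave ATP maintenance at its existing value, since adjusting it does not remove a loop.

2. Divide glucose uptake by oxygen uptake for each culture, and select the culture with the highest ratio.

3. Constrain both exchanges to that culture's measured rates, in mmol per gram dry weight per hour. Glucose alone would give growth that is linear in uptake, unlike measured growth.

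4. Maximize growth with the transport reaction open, and record the value.

5. Run `model.reactions.get_by_id("r_1117").bounds = (0, 0)` in COBRApy and maximize again. Change nothing else, and keep the aspartate-glutamate exchanger intact.

6. Compare both predictions with the culture's growth rate. A fall toward the measurement implicates the reaction. An unchanged value means that it is not inflating this prediction.

7. If excess growth remains unexplained, one workable search is to hold growth at its optimum and minimize total absolute flux. Trace unusually large internal and exchange fluxes, and compare those reactions with the documented functions of their proteins. The remaining excess need not come from a loop.

Let step 6 settle the configuration. If closing r_1117 moves growth toward the measurement, run the full feed range with it closed and both uptakes constrained. If growth is unchanged, continue with the two uptake constraints alone.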